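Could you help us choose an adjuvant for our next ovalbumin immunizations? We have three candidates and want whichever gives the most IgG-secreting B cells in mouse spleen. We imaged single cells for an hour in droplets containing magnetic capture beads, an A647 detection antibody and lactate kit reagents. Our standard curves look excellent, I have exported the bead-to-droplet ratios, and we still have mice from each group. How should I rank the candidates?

First, run live cells from every group with and without the lactate kit. Together, cells and kit can extinguish A647, sometimes affecting half the occupied droplets. That share varies with immunization, so it could reorder your candidates, and standards cannot reveal it.

Using whole-droplet intensity, calculate each droplet's percentage fall from its first reading to its lowest subsequent one. Flag falls exceeding the median plus three standard deviations of occupied, kit-free droplets. Report each group's flagged fraction as unmeasurable for IgG. If many fade, rank the adjuvants from the kit-free runs, because the remaining cells are a biased sample.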